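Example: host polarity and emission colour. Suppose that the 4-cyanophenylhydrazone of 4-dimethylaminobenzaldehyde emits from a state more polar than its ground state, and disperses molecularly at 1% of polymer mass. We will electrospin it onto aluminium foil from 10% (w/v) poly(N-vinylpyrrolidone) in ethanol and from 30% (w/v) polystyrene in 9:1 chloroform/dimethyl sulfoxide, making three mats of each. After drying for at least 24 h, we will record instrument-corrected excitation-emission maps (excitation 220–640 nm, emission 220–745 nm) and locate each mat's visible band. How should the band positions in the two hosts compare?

Let's start with what the dye feels. Poly(N-vinylpyrrolidone), or PVP, offers strong amide dipoles, accepts a hydrogen bond from the hydrazone NH and holds some water, while polystyrene is only weakly polar. PVP should therefore stabilise the polar excited state more. Emission takes nanoseconds or less, far faster than glassy chains rearrange, so we expect a smaller shift than between comparable liquids.

Could the polymers' own fluorescence mislead us, given that they make up 99% of the mass? At 1% loading we have roughly 40 mM dye. With an estimated absorption coefficient of 30,000 per molar per centimetre near 370 nm, that gives an absorbance of about 0.1 per micrometre of solid, whereas both polymers are nearly transparent there. Polystyrene is excited mainly below 290 nm and emits mainly in the ultraviolet, and PVP's blue glow is weak. The dye probably absorbs hundreds of times more light than either host, so it would have to be almost nonemissive for background to move its peak.

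We should also ask whether the dimethyl sulfoxide leaves. Each millilitre supplies about 110 mg of it against 300 mg of polystyrene and 3 mg of dye, or roughly 120 molecules per dye. Exposed liquid should evaporate from a thin, open mat within hours, but trapped solvent leaves more slowly. A 1% residue would be about three molecules per dye, enough to hydrogen-bond some of it and narrow the gap. To reverse the order, though, those traces would have to outdo PVP's roughly 240 amide groups per dye, which is unlikely.

So we expect the visible band at longer wavelength in PVP and at shorter wavelength in polystyrene, with a gap of very roughly ten to a few tens of nanometres. We should compare the peaks at the same excitation wavelength, within the dye's near-ultraviolet absorption band.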